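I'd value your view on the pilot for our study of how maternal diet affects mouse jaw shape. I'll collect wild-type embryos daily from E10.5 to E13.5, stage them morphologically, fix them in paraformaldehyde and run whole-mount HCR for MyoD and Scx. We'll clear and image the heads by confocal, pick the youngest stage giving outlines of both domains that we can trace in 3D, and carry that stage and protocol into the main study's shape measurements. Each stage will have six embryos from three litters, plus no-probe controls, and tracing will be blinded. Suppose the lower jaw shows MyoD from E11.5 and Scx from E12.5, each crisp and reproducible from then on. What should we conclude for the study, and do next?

That result would make E12.5 the youngest sampled stage at which you can trace both domains. Background is an unlikely explanation given the no-probe controls and crisp, reproducible patterns, and blinded tracing across three litters argues against wishful outlining or one unusual pregnancy. Scx may become traceable between your daily collections, but you do not need its exact onset.

The larger risk comes when you transfer that choice to mothers on different diets. Diet can alter the pace of development, and your chosen stage lies just after one at which Scx cannot be outlined. An embryo running half a day behind could have a smaller or patchier domain that looks like altered shape. Your morphological staging largely answers this, provided E12.5 continues to mean the appearance of the embryo when you schedule the main collections. I cannot tell whether your diets will cause a delay, but moving to E13.5 would not remove one, as the domains are still changing then.

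Fixation and clearing may shrink the heads, although the same protocol at a matched stage should affect the groups similarly. What the outlines represent matters more for your conclusion. MyoD marks developing muscle and Scx marks tendon and related connective tissue, so their shapes describe the soft tissues of the jaw. They could change without any corresponding change in cartilage or bone, and your eventual claims should have that scope.

I would therefore adopt E12.5 and the existing protocol, and proceed to the main study, treating the litter as the unit of replication. Define the stage using limb features from your successful pilot embryos, independently of the jaw, and collect later in any diet group that lags so that you compare embryos of equal maturity.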